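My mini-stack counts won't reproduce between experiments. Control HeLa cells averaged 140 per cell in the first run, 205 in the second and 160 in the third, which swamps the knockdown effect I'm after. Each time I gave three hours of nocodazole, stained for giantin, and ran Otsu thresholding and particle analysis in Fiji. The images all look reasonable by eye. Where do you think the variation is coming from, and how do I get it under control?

I'd suspect the thresholding first. Otsu picks a new cutoff for every image, so changes in staining, background or a bright Golgi remnant can drop dim spots or merge neighbours while the image still looks fine.

1. Test this by counting five cells per run by hand, blinded. If those counts agree across runs, replace Otsu with background subtraction, a Gaussian blur of about one pixel and Find Maxima, with prominence scaled to background noise by one fixed rule. Use z-stacks covering the whole cell, with identical acquisition settings.
2. If manual counts also differ, look for perinuclear clumps in the low runs, which suggest incomplete dispersal. Try 30 minutes on ice, then three hours at 37 °C in 33 μM nocodazole from a fresh aliquot, and check with a tubulin stain.
3. If dispersal is complete, plot count against cell area, since larger cells and those in G2 have more Golgi. Standardize seeding density and time since plating, and report counts per unit area too.

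If counts still drift, look for spots of twice the usual length and brightness. Mini-stacks can stay paired after nocodazole and be scored as one or two depending on segmentation. This may not apply in HeLa, so check a few by super-resolution before consistently counting them as two.

Always process control and knockdown side by side, with at least 30 cells each, and compare them within each run, treating runs as your replicates. If your existing runs included both, that paired analysis may already reveal the effect. Also measure total giantin per cell, because a knockdown that dims it can masquerade as fewer stacks.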